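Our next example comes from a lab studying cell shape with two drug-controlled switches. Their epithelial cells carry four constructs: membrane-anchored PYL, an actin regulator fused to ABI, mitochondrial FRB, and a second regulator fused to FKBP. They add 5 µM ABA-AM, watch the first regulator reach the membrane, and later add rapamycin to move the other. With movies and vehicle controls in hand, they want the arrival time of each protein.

Whenever two inducers share a cell, ask where their receptors came from. Trouble can arise when one was engineered from a receptor for the other's ligand. The mandipropamid receptor PYR^Mandi is such a case. It derives from an abscisic acid receptor, and 5 µM ABA-AM still makes it bind some ABI, even alongside PYL. If it were the second switch here, we would be trying something nearer 200 nM and watching both destinations for misplaced cargo.

But read the construct list again. The second switch is FKBP with FRB. Neither protein descends from an abscisic acid receptor, and neither uses ABI as its partner. There is no inherited pocket for abscisic acid to occupy, so that reason for reducing the dose does not apply.

We therefore take the movies as they stand. Outline each target compartment, follow its background-corrected cargo fluorescence, and set time zero at the relevant addition. Confirm that the vehicle traces stay flat, and report the time each protein takes to get halfway from baseline to plateau.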